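Can something that arrived first hide a target from the reagent that comes next? When proteins are tested against lipids dried on a membrane, applying blocking protein beforehand can weaken or abolish true binding. The large blocker possibly covers the lipids' small head groups. Any assay that relies on contact is open to such interference.

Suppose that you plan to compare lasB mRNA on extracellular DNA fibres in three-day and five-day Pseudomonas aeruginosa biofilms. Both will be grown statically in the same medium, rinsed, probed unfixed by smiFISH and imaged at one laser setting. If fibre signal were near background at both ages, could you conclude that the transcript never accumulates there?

This target also has a companion before the probe arrives, and sites already taken go uncounted. The RNA corresponds to the lipid, and the DNA bound to it to the blocker. Both ages will read low, so you could miss both the transcript and any change with age.

Native fibres shield their mRNA from probes, and a blank says nothing about its abundance. You can postpone adding a blocker, but this cover comes with the specimen and must be partly cut away.

1. Treat rinsed biofilms with 0, 0.02, 0.05 and 0.1 mg/mL RNase-free DNase I for 30 minutes at 37°C. Include scrambled-probe controls at each dose.
2. Rinse, equilibrate for 15 minutes in 40% formamide in 1× SSC, and hybridise overnight at 37°C.
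3. Stain with TOTO-1 and find the lowest dose showing clear signal on continuous fibres, usually 0.05–0.1 mg/mL.
4. Compare the two ages only under identical digestion conditions.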